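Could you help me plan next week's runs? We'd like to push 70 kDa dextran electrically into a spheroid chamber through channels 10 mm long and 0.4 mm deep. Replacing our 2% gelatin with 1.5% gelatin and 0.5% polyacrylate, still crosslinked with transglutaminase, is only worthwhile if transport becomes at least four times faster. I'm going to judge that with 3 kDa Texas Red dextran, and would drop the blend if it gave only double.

Make that decision with 70 kDa Texas Red dextran, or you could discard a gel that meets your target. The large dextran has roughly half the small one's mobility in gelatin and roughly one and a half times its mobility in the blend. A doubling at 3 kDa could therefore conceal a gain of about sixfold for your cargo. Findings aren't uniform across labs, so keep the 3 kDa tracer in neighbouring channels and see whether your gels show the difference.

Prepare each tracer at 100 µM in your spheroid medium, and check for leftover charge. Allow three or more channels for every pairing of gel and tracer. Measure resistance R and choose the current I so that IR is about 10 V, giving E = 1 V/mm along your channel. Recheck R on long runs.

Image with the current on, then equally long with it off, and calculate (v_on − v_off)/E. Keep the two sizes' ratios separate, and switch gels if the blend-to-gelatin ratio at 70 kDa reaches four.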